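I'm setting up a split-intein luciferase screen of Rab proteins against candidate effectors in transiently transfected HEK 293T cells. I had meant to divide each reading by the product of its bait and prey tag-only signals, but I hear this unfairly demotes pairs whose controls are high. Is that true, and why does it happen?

Yes. Division assumes background keeps pace with that product, yet it gains only about fivefold per tenfold increase, so high-product pairs are overcorrected. The background itself most likely reflects leftover attraction between the intein fragments. Its shallow rise might come from splicing that doesn't follow mass action, or from a floor or ceiling in the readout.

Run dozens of presumed non-binding Rab–effector combinations across your range of products, and fit a straight line to their log signal against log product. Then rank candidates by observed log signal minus the line's prediction.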